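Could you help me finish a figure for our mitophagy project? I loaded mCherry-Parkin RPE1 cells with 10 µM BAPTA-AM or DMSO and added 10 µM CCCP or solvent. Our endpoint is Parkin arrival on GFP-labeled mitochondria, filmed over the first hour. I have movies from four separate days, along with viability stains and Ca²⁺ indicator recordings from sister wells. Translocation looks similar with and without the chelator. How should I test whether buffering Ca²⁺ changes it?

You can keep your dose and make the ordinary comparison with vehicle.

The concern with 10 µM BAPTA-AM arises when an experiment scores the disappearance of mitochondria. That concentration can slow general autophagy, making a shared degradation failure look specific to mitophagy. Such experiments need a dose chosen by blotting LC3 with and without bafilomycin. Your endpoint is Parkin arrival within an hour, which precedes engulfment and does not require lysosomal degradation, so that titration is unnecessary for this figure.

Here is how I would proceed.

1. Check the sister wells. Confirm that the cells stayed viable and that the chelator blunted the Ca²⁺ signal, since an unchanged response means little if loading failed.
2. Code the movies to hide the treatments. Select cells from the first frame, using the same range of mCherry brightness in every group, because Parkin abundance affects recruitment speed.
3. Make a mitochondrial mask from the GFP channel. For each cell and frame, subtract background and divide mean mCherry intensity inside the mask by that in the surrounding cytosol.
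4. Use the wells without CCCP to set one recruitment threshold, and check that the chelator alone does not redistribute Parkin.
5. Plot the percentage of cells above that threshold against time. Extract the value at 60 min and the time at which half the cells have responded, so that you can detect a delay as well as a lower endpoint.
6. Calculate the difference between chelator and DMSO within each day. Report the mean paired difference and its 95% confidence interval, treating the four days as your replicates.

If the intervals exclude a change large enough to matter, conclude that Parkin recruitment proceeds normally under this degree of Ca²⁺ buffering. If they are wide, report the result as inconclusive. Word the legend in terms of recruitment, since that is the step you filmed.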